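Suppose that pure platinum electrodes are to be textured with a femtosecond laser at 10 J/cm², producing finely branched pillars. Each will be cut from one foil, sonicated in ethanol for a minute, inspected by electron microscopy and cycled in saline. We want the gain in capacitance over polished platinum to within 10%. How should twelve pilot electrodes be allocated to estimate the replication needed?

Every textured replicate will be shaken hard before anyone examines it. A treatment that removes contaminants tends also to carry off fragile parts of the sample, and averaging cannot correct a loss that all replicates share. Filtering concentrated baculovirus, a laboratory delivery vehicle, can similarly spare gene delivery while crippling protein delivery, probably because its loose envelope tears and spills the protein.

Here the bath corresponds to the filter and the branches to the envelope. The experiment could give a precise underestimate of the gain.

On Pt-10Ir textured at this fluence, a minute of ethanol sonication can detach 5–10 µm fragments, reducing capacitance and charge storage without obvious damage. A CO₂-snow jet gives similar stability, takes smaller pieces, up to 2–4 µm, and generally keeps more performance. For pure platinum this is only a suspicion, which the pilot should test.

Allocate three electrodes each to polished, textured but uncleaned, sonicated and snow-cleaned groups. Image identical sites before and after cleaning, then again after 45 voltammetry cycles. Choose the cleaning that leaves the highest capacitance among stable surfaces, and use that group's scatter, with the polished group's, for a first estimate of replication.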